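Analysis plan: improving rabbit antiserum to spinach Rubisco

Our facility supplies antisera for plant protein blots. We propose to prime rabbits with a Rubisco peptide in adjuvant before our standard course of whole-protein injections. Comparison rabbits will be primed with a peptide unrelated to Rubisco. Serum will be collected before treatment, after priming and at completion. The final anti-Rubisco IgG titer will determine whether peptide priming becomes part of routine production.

Groups. The decision requires an additional group primed with adjuvant alone. An unrelated peptide can leave the final titer about three times lower, so a two-group comparison could lead us to adopt a worthless step. Absence of homology and a blank post-priming assay do not exclude this. The effect rests on sparse mouse evidence, so we will measure it in rabbits and apply no assumed correction. We will also include a buffer group to assess the adjuvant and, space permitting, another unrelated peptide. All groups will receive the same Rubisco course concurrently.

Sample size. Each group will contain approximately 16s²/d² rabbits for 80% power, increased for multiple comparisons. Here s is the standard deviation of log10 titers in our production records, and d is the smallest worthwhile log gain.

Estimation. T, C and A will denote mean log10 titers after Rubisco peptide, unrelated peptide and adjuvant-only priming. The apparent gain, T − C, equals the peptide's contribution, T − A, plus any loss caused by the control, A − C. ANOVA with Tukey 95% intervals will provide each contrast, expressed as a ratio by calculating 10^difference.

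Decision rule. Priming will qualify as beneficial only when the intervals for T − A and T − C both lie above zero. A low C with T close to A will be recorded as control suppression. Intervals too broad to separate these outcomes will leave the decision pending. If the adjuvant-only group is lost, we will describe any difference between the peptide groups without attributing it, and repeat the work.

Supporting assays. Final samples will be tested for responses to the unrelated peptide, and Rubisco-specific cytokine responses will be compared between that group and the adjuvant-only rabbits. We will also measure binding to the priming peptide and overlapping Rubisco peptides, since specificity may shift without a change in overall titer. Questions of mechanism will wait until we have identified the group that changed.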